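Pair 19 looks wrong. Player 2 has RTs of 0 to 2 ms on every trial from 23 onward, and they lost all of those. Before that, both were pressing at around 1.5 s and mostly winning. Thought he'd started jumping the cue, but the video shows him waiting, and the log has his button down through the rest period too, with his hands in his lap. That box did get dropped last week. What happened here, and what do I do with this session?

Player 2's button almost certainly stuck or shorted closed at trial 23, probably from the drop. The script found it already down at each cue and logged an instant response.

To confirm, watch the input with nobody touching the box, then press it repeatedly and flex the cable. If the fault disappears with a spare box on the same port, replace the original. If it persists, check the port and any shared cable. Don't reuse the dropped box unrepaired even if it behaves, since the fault may be intermittent.

For this session, I'd do the following:

- Mark trial 23 onward as equipment failure for both players, including any neural data, since both were getting false losses. His real RTs aren't recoverable from the log.
- Keep trials 1 to 22 after checking that the button released normally on each.
- Include the pair only if that meets your minimum trial count per condition. If you have no rule, set one now and check the results with and without them.
- Recruit a replacement pair if needed, because a rerun would carry over their practice and the losing streak.

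Check the other sessions since the drop for the same pattern. Then make the script require both buttons to be released before each cue and alert you to repeated RTs under 100 ms.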